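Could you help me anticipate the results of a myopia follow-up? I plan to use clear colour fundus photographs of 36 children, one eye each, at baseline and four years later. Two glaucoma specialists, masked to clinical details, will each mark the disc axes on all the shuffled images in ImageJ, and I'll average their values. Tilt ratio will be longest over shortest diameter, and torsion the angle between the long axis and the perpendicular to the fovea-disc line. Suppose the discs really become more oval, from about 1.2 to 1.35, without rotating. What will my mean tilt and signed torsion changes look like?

You should see a mean tilt ratio increase of about 0.15, from roughly 1.2 to 1.35, and a mean signed torsion change close to zero.

Marking disc margins by eye does introduce some dependence on the reader, but to distort your mean change, the error would have to differ systematically between visits. The same two specialists mark every image, masked and in shuffled order, so a habit of drawing the margin slightly wide or narrow largely cancels on subtraction. Averaging their values also reduces the random error. As a rough illustration, if measurement error in each eye's change had a standard deviation of 0.05, it would contribute a standard error of only about 0.008 across 36 eyes, far below the change you expect. Because tilt is a ratio, uniform changes in image magnification as the eyes lengthen cancel too.

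Individual torsion values will be noisier, particularly at baseline, because the long axis of a rounder disc is harder to place. Some eyes will appear to rotate several degrees one way and some the other, but with a consistent sign convention for right and left eyes, those errors should average out. Referencing the fovea-disc line also removes the effect of head or camera rotation.

Your paired analysis should therefore show a clear rise in ovality, with a confidence interval for torsion change that will most likely include zero.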